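The surface protein CD11b is a standard handle for collecting microglia, the brain's immune cells. When they develop without the actin regulator Arp2/3, some lose much of it, for unknown reasons, and routine sorting risks discarding the most altered cells.

Cells killed by a fluorescent reporter virus can stay attached yet go dark, so a fluorescence count calls the most advanced infections uninfected. Either way, the identifying signal fails where the change is greatest.

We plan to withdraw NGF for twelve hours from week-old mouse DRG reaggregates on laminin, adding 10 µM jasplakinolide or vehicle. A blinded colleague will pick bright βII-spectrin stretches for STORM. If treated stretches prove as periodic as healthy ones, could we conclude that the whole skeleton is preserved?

Here too, admission depends on a signal that treatment might remove, which tends to leave only the best specimens. Picking bright stretches resembles sorting on CD11b, and would overstate protection.

The result would establish order only where spectrin remains. Withdrawal disorders spectrin without changing coverage, whereas this dose keeps most regions periodic but depletes others, by an unknown mechanism. To judge the whole skeleton:

1. Run drug and vehicle with and without NGF.
2. Select axons by βIII-tubulin alone, about 3 mm or more from the cell bodies. Even healthy proximal axons appear poorly periodic.
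3. Divide spectrin-positive centerline length by total tubulin centerline length.
4. Report that occupancy beside STORM periodicity, stating how empty segments were handled.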